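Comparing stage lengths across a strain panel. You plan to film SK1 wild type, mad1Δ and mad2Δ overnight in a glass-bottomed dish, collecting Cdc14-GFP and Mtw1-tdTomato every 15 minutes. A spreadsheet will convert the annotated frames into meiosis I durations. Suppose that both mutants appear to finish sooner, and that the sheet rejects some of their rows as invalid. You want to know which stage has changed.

Look first at whether the rejected rows have Cdc14 release ahead of kinetochore splitting. That order is common in these two mutants, and deleting the rows would discard real behavior. The faster finish also misleads, because both are slower than wild type between prophase exit and splitting.

To correct the analysis, allow negative numbers and plot release time minus splitting time for all cells. Add a column for splitting time minus reclustering time, and compare it independently of metaphase I. Suppose that a cell reclusters at 0 minutes, releases Cdc14 at 45 and splits at 60. Its entries would be −15 and 60 minutes, and calling anaphase at 45 would put it before metaphase.

Add mad3Δ to the panel. It loses the checkpoint without either abnormality, so it separates checkpoint effects from the additional role of Mad1 and Mad2.

For mad2Δ, take anaphase I from bulk Rec8-GFP loss in a sister strain. That marker is unvalidated in mad1Δ, so adopt it there after seeing it follow splitting and coincide with poleward kinetochore separation, as checked alongside wild type.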